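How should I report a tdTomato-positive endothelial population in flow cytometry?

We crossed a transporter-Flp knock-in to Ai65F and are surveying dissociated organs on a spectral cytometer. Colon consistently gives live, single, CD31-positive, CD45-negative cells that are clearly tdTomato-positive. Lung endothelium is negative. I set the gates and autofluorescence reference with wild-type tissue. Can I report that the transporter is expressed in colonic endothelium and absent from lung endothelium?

Neither claim follows yet. Your wild-type sample cannot make tdTomato, so it cannot show what the reporter does by itself. Ai65F can express the protein without Flp in vessels of the gut, bladder and trachea while lung vessels stay dark. That would give exactly your contrast, and unmixing will not remove it because the fluorophore is really there. Assume probable background until you have done the following.

1. Run Ai65F mice with no driver for every organ in the survey. This matters most. Match reporter copy number, digestion, antibody panel, detector settings and gates. Lung or spleen cannot stand in for colon.

2. Compare the genotypes within each cell population. Other colonic cells may be Flp-dependent even if endothelium is not. Look at sections as well to locate the signal.

3. Remove shared labeling from your expression table, and state that it also occurred without Flp. The transporter might still be present in those vessels, but you would need an independent test, such as in situ hybridization.

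4. Consider embryonic expression only for populations that need the driver. Sorting red cells and finding no transporter RNA would not separate ancestry from leak.

5. Measure single-cell transcripts in each tissue, sampling red and dark cells in their natural proportions or correcting for enrichment. Predictive value is the number of red, transcript-positive cells divided by all red cells. Sensitivity is that number divided by all transcript-positive cells. A cross can perform well in one organ and overlook most expressing cells in another, so your lung claim depends on this.

6. If labeling proves sparse, check intact tissue, with a functional assay if you have one, and try a second reporter. Equally poor labeling points to the driver. Two driver copies are a possible but unproven remedy.

The vessel background is known from limited, qualitative imaging, so I cannot predict a percentage for your gate. If matched colon controls are negative, follow up your population as driver-dependent.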